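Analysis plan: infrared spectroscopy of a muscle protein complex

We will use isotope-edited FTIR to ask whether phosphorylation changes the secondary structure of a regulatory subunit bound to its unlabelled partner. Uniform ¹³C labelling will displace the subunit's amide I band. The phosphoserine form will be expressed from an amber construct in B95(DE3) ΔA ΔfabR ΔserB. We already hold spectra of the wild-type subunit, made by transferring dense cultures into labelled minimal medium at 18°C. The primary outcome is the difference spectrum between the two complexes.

The phosphorylated subunit will be made at low density in complete medium and expressed warm. Reusing the wild-type protocol could leave up to 90% of it unmodified, because this host lacks release factor 1 and lets near-cognate tRNAs decode the amber site. Neither yield nor the amide I band would reveal the substitution, and a flat difference spectrum could be mistaken for an absence of structural change.

Cultures. About ten fresh cotransformant colonies will seed 25 mL of buffered, glucose-rich, non-inducing medium containing 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. After overnight growth at 37°C to OD600 3–8, cells will be diluted 1:100 into Celtone complete, at 100 mL per 500 mL baffled flask. They will be shaken at 37°C and 200 rpm and receive 1 mM IPTG at OD600 0.6–0.8, with no concentration step.

Selection of conditions. Evidence for this approach is limited, and the roles of density and medium have not been separated. An unlabelled pilot will therefore cover expression at 25, 30 and 37°C, with same-day and overnight harvests. Purified samples will be run beside wild type on Phos-tag gels. The deciding measure will be p = shifted intensity / (shifted + unshifted intensity), with soluble yield secondary.

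Batch acceptance. Production will use the ¹³C version of the same medium throughout. We will remeasure p and use mass spectrometry to distinguish phosphate loss, which leaves serine, from misreading, which leaves residues such as glutamine. We anticipate 10–20% unmodified subunit. Batches with more will be enriched by ion exchange or remade.

Spectral comparison. Buffer-subtracted spectra will be normalised to protein concentration, after confirming comparable isotope enrichment and complex formation. Each difference spectrum will be reported with its batch's p. We will not rescue poor batches by dividing by p, since substituted protein need not behave like wild type.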